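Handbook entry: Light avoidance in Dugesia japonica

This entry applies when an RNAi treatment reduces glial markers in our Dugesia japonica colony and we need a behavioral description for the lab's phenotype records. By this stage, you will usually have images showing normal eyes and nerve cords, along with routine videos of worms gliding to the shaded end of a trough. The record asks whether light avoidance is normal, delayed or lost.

An entry of "normal" based on routine videos could miss the defect. Planarians lacking glia can navigate well at rest, yet lag or fail after prolonged stimulation that controls tolerate. The supporting evidence is narrow, so treat the settings below as starting points for this species.

1. Pilot step 3 on spare controls, and soften it if their light avoidance declines. The challenge is informative only if healthy animals cope.
2. Film rested knockdown and control worms for five minutes, starting at the trough's center with room light excluded. This supplies each group's reference. If knockdowns already fail, further stimulation adds little.
3. Shake both groups in planarian water on an orbital shaker at 50 to 100 rpm for 20 continuous minutes, 25 to 30 centimeters beneath an LED lamp. This is the essential step, and tapping the dish cannot be assumed to replace it. Match dishes and volumes to equalize the load, and check that the water stays at its starting temperature.
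4. Film again at once, without dark acclimation. Nobody knows how quickly worms recover, so stagger dishes to give each the same short delay.
5. Score positions every minute, with darker positions higher. Retain worms that never arrive, since they may be the most affected.
6. Compare each group with the midpoint, which represents chance, using Bonferroni-corrected one-sample t-tests and excluding time zero.
7. Calculate (knockdown after − knockdown before) − (control after − control before), allowing for batches and repeated measurements. A negative value means stimulation exposed a deficit.
8. Run some unshaken worms twice, because repetition alone might change behavior.
9. Check speed and heading to distinguish sluggishness from disorientation, then stain to confirm glial loss. Partial loss may give a weaker effect.

Enter the rested and challenged outcomes separately. Attribute them to the knockdown, since its target may also function outside glia.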